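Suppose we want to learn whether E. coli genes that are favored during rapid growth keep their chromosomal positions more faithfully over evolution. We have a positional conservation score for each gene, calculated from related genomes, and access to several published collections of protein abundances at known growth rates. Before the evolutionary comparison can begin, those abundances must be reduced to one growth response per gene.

Consider how a measurement arises. For one gene in study d, at growth rate μ, write

ln(fraction) = a_d + (β + b_d)μ + error.

Here a_d is a laboratory offset, β is the general response, and b_d reflects that study's conditions and systematic errors. One study estimates β + b_d plus noise, which can easily differ from β in sign. Across genes, these departures can mask or reverse the link with conservation. Averaging them down requires many studies.

We therefore take all wild-type, steady-state datasets, ideally totaling dozens of conditions. Slope error grows as the growth range narrows, so each must span at least twofold. To make them comparable, we map genes to one genome and use copy fractions, dividing mass fractions by molecular weight and renormalizing. We keep genes detected in at least half of a dataset's conditions. Logarithms require positive values, so we add about 10⁻⁸, and also try omitting zeros.

A pooled line would mistake differences in a_d for growth effects. Hence we fit each dataset separately, with at least three conditions, obtaining slope k and standard error SE.

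For independent estimates, an average with weights w summing to one has variance Σw²SE². This is smallest when w is proportional to 1/SE², giving

K = Σ(k/SE²)/Σ(1/SE²).

We calculate K for genes present in most datasets. These weights ignore b_d and can reward lucky small datasets, so we inspect them and report sign agreement and each dataset's own association. K describes an average environment.

Finally, independent noise remaining in K multiplies its correlation with conservation by √[V/(V + N)], where V is the true variance among genes and N is the noise variance. Adding conditions should reduce N. We thus rebuild K from about 100 random condition subsets at each of several sizes and plot correlation against size. A curve still strengthening at its end means the evolutionary association is probably stronger than measured.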